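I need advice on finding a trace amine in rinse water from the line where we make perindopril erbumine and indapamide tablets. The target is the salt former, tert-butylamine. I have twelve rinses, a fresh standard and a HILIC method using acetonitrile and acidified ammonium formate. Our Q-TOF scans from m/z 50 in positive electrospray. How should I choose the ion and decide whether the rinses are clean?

The usual first move is to extract the calculated [M+H]⁺, and here you should do exactly that, at m/z 74.0964.

That choice can fail for amines that readily give up two hydrogens. Indapamide impurity C, an N-aminoindoline, may appear largely as [M+H−2H]⁺ at 147.0917, with little at 149.1073, and then needs retention time to tell it from its protonated aminoindole degradant. Although your line handles indapamide, your target is tert-butylamine. It is a simple saturated amine with no hydrogen on the carbon bearing its nitrogen, so it has no comparable oxidation route.

Inject the standard at low collision energy, with the ion optics tuned to transmit low masses, and note its retention time. Extract 74.0964 within roughly ±0.003 Da, as your mass accuracy allows. Prepare calibrants in clean rinse water, diluting them and the samples equally with acetonitrile to preserve peak shape. Include blanks and a rinse spiked at the acceptance limit. If those controls behave, quantify the twelve rinses and judge them against that limit.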